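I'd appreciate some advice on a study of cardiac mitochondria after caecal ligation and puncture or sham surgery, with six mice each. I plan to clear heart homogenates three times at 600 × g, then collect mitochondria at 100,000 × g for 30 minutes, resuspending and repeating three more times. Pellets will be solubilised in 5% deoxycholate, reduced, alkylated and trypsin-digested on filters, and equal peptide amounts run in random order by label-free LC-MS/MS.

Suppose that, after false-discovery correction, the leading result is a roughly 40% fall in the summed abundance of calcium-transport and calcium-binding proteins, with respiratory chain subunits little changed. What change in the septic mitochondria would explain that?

Before we look for a mitochondrial mechanism, let's ask what is in the pellet. Differential centrifugation was worked out largely on liver, a soft tissue that releases its mitochondria easily. It relies on those mitochondria sedimenting at roughly 10,000 × g while most small membrane vesicles stay suspended. At 100,000 × g we lose that separation and collect microsomes too. Repeating the spin washes away soluble proteins but brings the same membranes down every time.

In heart, those membranes include sarcoplasmic reticulum and sarcolemma, which are specialised for moving calcium. We will collect SERCA2a, phospholamban, the ryanodine receptor and the sodium-calcium exchanger, along with calsequestrin trapped inside vesicles. Deoxycholate will solubilise them along with everything else.

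Could they account for a 40% fall? They would have to make up a large share of the summed calcium signal, and they probably make up most of it, since SERCA2a and calsequestrin are far more abundant than the mitochondrial uniporter machinery. Steady respiratory subunits suggest that the mitochondrial share of the peptides is similar, but tell us little about these other membranes.

Heart also differs from liver in being tough and packed with myofibrils, which carry trapped mitochondria and reticulum into the 600 × g pellets. If sepsis changes how the tissue fragments, it could change how much reticulum we recover, even without any change in expression.

So we may need no mitochondrial change at all. The likeliest explanation is less sarcoplasmic reticulum protein in a mixed membrane pellet, through either real loss in the septic heart or altered recovery. We should first split the sum into individual proteins, comparing SERCA2a, calsequestrin and RyR2 with MCU, MICU1 and LETM1. Blotting whole homogenates will then distinguish loss from recovery. For a mitochondrial claim, we should pellet at about 8,000 to 10,000 × g, purify on Percoll and check reticulum markers.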